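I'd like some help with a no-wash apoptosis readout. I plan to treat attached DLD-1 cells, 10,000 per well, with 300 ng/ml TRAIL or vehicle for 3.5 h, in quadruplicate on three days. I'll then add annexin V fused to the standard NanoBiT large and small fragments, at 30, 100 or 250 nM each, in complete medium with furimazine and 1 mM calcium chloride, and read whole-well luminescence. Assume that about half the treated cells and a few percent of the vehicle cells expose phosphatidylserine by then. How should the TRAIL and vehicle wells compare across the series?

Your comparison depends on how much luciferase assembles on cells versus in solution, since the reader sees both. Standard NanoBiT fragments have a dissociation constant near 190 µM, which sounds safely weak, but chance pairing rises with the square of concentration. It gives roughly 5 pM active enzyme at 30 nM each, 50 pM at 100 nM and 330 pM at 250 nM.

By comparison, 5,000 apoptotic cells binding roughly one to ten million annexins each give about 0.1 to 0.8 nM bound probe in an assumed 100 µl. Only some forms complementary pairs, so perhaps 20 to 200 pM is active. That signal levels off as the phosphatidylserine fills, while background climbs about 70-fold across your series and probably overtakes it.

Expect TRAIL wells to be brighter than vehicle, but with the fold difference shrinking as you add probe. My rough estimates are five- to tenfold at 30 nM, two- to threefold at 100 nM and 1.5-fold or less at 250 nM, even though raw counts rise. That compression reflects background rather than less apoptosis. Use about 30 nM, and include cell-free wells with complete reagent at each concentration. Subtracting them will recover the difference, although less precisely at 250 nM.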